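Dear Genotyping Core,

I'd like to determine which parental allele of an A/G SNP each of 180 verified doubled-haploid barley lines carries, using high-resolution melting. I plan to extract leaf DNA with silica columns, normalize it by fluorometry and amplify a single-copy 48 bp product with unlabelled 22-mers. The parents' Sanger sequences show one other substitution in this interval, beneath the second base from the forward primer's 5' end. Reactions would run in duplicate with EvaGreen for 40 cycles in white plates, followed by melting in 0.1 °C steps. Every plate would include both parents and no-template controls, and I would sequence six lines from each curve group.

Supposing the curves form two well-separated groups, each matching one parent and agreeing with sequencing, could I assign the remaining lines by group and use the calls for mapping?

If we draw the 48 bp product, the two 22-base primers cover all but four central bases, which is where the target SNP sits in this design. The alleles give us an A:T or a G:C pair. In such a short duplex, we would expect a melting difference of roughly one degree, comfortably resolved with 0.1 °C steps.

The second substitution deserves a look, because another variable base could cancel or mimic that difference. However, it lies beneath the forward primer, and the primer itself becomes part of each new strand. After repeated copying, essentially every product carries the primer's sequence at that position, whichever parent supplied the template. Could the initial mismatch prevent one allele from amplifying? It could delay it, since even a 5' mismatch can weaken annealing to genomic DNA. We should therefore ask when a delay would change a call.

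That takes two alleles competing in one tube. In a heterozygous F2 or backcross plant, the perfectly matched chromosome could gain an early lead and keep it. An 80:20 product ratio would cut heteroduplexes from 50% to 32%, shrinking the early-melting shoulder and moving the curve towards the favoured homozygote. For that material, we would move the primer.

Our lines are verified doubled haploids, so there is no allele ratio to distort. A line carrying the mismatch may amplify slightly later, but its product still melts according to its A or G, and the parents on every plate show that both versions amplify. Given two well-separated groups confirmed by six sequenced lines each, we can go ahead, assign the remaining lines and map with those calls.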